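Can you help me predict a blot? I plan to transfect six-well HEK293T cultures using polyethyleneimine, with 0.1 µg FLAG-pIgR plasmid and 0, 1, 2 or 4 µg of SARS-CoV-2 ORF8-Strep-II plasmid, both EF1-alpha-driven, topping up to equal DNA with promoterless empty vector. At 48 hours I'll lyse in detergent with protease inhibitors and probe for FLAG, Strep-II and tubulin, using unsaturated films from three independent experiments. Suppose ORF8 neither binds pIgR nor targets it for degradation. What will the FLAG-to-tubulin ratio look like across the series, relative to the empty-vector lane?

Let's draw what each well receives. We have 0.1 µg of pIgR plasmid throughout and 4.1 µg of total DNA, so the polyethyleneimine complexes and delivery should be comparable. But the filler has no promoter. The actively expressed DNA therefore goes from 0.1 µg to 1.1, 2.1 and 4.1 µg, with ORF8 plasmid outweighing pIgR plasmid by 10, 20 and 40 times.

Now we ask whether those cassettes compete. They enter largely the same cells and use the same strong promoter, drawing on shared transcription machinery and ribosomes. Both proteins also enter the endoplasmic reticulum, where they need translocation and folding capacity. For the ratio to stay flat, the cells would need enough spare capacity to absorb a roughly fortyfold rise in expression cassettes. With several micrograms of EF1-alpha plasmid in a six-well HEK293T culture, that is unlikely. Competition can readily cost a co-transfected reporter twofold or more, which we would see on film.

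Would tubulin correct for that? It is an abundant, long-lived endogenous protein, contributed by untransfected cells too, so it mainly tells us how much lysate we loaded. It won't follow a loss of plasmid expression, and the effect would recur in all three experiments.

So we should expect FLAG-to-tubulin to fall as the ORF8 dose rises, even with no binding or targeted degradation. As a rough guess, the top dose could give half the empty-vector value or considerably less, although the size needs measuring. Strep-II should rise, perhaps levelling off, and the blot could look just like specific downregulation. To separate the two, we should balance the series with an EF1-alpha plasmid expressing an unrelated secreted protein of similar size and expression level, lower the ORF8 doses, and check an unrelated co-transfected membrane reporter. Only a pIgR loss beyond those controls would point to a specific ORF8 effect.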